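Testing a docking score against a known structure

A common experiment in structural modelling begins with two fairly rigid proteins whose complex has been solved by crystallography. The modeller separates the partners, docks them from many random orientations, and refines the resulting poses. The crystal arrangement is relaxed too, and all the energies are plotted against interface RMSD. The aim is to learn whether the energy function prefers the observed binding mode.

This comparison is biased towards passing. The native begins inside its funnel, whereas a competitor must land within about 3–4 Å of its own by luck. Even 100,000 decoys can miss deeper funnels, and neither polishing clusters nor comparing halves of a run excludes them.

Generate competitors by low-resolution, rigid-body replica exchange instead. Choose three temperatures spanning mostly bound to mostly unbound, with about 25% swap acceptance, and restrain the partners from drifting apart. Run four independent simulations of five million steps, swapping and saving every 1,000. Cap the contact reward at −10 in two. Discard the hottest level and interchain scores above +10, then refine everything remaining. For reference, superimpose the same monomers on the crystal complex and refine identically 1,000 times.

Plot interface energy against interface RMSD. Pass the target only if replicas repeatedly bind and unbind, simulations populate the same regions, and the native stays clearly lowest. A clearly deeper non-native basin means failure, and anything else is inconclusive. Passes remain provisional because low-resolution scoring can steer sampling away from all-atom minima.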